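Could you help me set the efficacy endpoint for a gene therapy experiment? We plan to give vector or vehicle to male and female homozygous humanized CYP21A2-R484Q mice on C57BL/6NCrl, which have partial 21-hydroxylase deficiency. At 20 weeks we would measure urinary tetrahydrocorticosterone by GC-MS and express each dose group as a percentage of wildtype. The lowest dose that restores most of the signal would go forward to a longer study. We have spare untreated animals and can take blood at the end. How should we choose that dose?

Change the endpoint before you dose. In untreated mice of this line at 20 weeks, urinary tetrahydrocorticosterone can be undetectable even in wildtype males. Your percentage would then have no denominator, and a fully corrected male could look just like an untreated one. The enzyme block also makes progesterone accumulate, and one of its metabolites, a tetrahydroprogesterone with three additional hydroxyl groups, rises in mutant urine in both sexes. Make that your main urinary marker.

1. Start with three or four untreated mutants and as many wildtypes of each sex, aged 20 weeks. Collect urine for 24 hours in metabolic cages and store it at −80 °C.

2. Run full-scan GC-MS and normalize to creatinine or 24-hour output. Compare the hydroxylated metabolite, pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone against wildtypes of the same sex.

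3. Drop tetrahydrocorticosterone for any sex whose wildtypes lack a detectable peak. Otherwise, retain it as support.

4. Fix the marker. A conventional metabolite is preferable if it has an authentic standard and separates genotypes equally well. If only the hydroxylated compound works, validate it in new animals and report its structure as tentative. If nothing works, examine other mutant-enriched peaks or rely on plasma progesterone.

5. Include vehicle-treated mutants and wildtypes of both sexes in the dosing experiment. Within each sex, ask how far each dose moves the marker from the vehicle level toward wildtype.

6. Measure progesterone and corticosterone in terminal plasma. Both distinguish genotypes in either sex at this age, and the progesterone metabolite gives you no measure of glucocorticoid output in males.

The urinary marker has no established cutoff or response to treatment, so your experiment must test whether it follows the plasma changes. Advance the lowest dose that brings both plasma hormones close to same-sex wildtype values, and count the urine as supporting evidence if it agrees.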